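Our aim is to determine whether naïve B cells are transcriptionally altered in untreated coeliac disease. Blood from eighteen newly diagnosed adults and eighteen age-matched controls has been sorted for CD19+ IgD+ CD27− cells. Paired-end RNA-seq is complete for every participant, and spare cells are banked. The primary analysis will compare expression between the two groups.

Unequal memory cell carryover could imitate altered expression, and restaining the sort markers would miss it. We will therefore first reconstruct each participant's receptors, count mutations per sequence, and compare the proportion that are switched or heavily mutated between groups. If it differs, we will report expression results with and without adjustment for it. Published purity estimates conflict, so we will rely on this local check. Further CD20, CD21 and CD24 gating will be considered only for proven contamination, since it sacrifices yield, is untested on sorters and need not remove confounding.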